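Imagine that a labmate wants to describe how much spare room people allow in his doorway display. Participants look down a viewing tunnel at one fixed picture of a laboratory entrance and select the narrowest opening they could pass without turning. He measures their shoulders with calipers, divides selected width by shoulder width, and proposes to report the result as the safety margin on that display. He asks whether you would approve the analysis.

Approve it as it stands. Ratios from tunnel-viewed screens can mislead when the divisor is an eye height taken from the camera settings, since viewers may see their eye level well away from the vanishing point and see it rise with a raised floor. His divisor is shoulder width, measured directly on the body, and his claim concerns only this display. Nothing in it depends on knowing eye height. He should compute each participant's ratio and give the group mean and its confidence interval.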